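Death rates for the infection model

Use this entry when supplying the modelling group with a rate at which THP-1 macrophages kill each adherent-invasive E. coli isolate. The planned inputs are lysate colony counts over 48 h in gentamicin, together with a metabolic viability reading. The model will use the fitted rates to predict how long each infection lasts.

The slope of log lysate counts gives net loss. Some isolates exit THP-1 cells alive despite normal metabolic readings, so that slope need not represent killing.

1. During the steepest decline, wash twice with PBS. Plate the final wash, because carryover can mimic release.
2. Incubate for 2 h in 1 mL of antibiotic-free RPMI, so emerging bacteria survive.
3. Centrifuge the supernatant and plate the recovered bacteria. Plate a 1% Triton lysate of the same well. Divide supernatant CFU by the sum of both to compare release across different loads.
4. For each isolate, gently spin macrophages out of spare supernatant taken at 20 min. Plate immediately and after 2 h at 37 °C, because growth would inflate release and optical density cannot detect it this early.
5. If counts rise, try a 20 min window, verifying that release is still measurable.
6. Do not subtract this fraction from the slope, since it omits earlier exit and includes detached infected cells.

Submit each slope as a net loss rate with its release fraction, and withhold clearance predictions for high releasers.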